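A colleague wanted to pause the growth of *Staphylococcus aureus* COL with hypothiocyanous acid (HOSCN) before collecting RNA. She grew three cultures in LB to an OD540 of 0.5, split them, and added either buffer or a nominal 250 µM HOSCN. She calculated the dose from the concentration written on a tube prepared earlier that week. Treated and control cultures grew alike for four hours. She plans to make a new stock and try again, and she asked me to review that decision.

Her decision is right. A missing delay can come from the medium when cells are grown in supplemented RPMI, where COL barely slows at 250 µM even though there is little reduced thiol to consume the oxidant. In that case, I would ask for a parallel culture in LB before blaming the reagent.

Her cultures were already in LB, where this strain is more sensitive. At her cell density, a true 250 µM dose should stall growth for roughly two hours. She has no reason to change media, and an old preparation of an unstable oxidant is the natural suspect.

She should generate fresh HOSCN with lactoperoxidase, filter off the enzyme, and measure the stock by its bleaching of 2-nitro-5-thiobenzoate. For a 1 cm path, the molar concentration is ΔA412 × dilution factor / (2 × 14,150). She can then repeat the experiment in LB at the same density, using about 0, 95, 135, 175, and 250 µM in equal volumes, and select a delay that lasts beyond her RNA harvest.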